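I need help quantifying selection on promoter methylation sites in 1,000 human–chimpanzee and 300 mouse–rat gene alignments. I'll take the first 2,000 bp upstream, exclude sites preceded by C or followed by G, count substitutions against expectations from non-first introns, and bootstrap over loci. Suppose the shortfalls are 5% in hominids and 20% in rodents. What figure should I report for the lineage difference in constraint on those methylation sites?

Start with which positions survive your filter. Mammalian promoter methylation occurs mainly at CpG dinucleotides. The C of every CpG is followed by G, and its G is preceded by C, so your rule removes both bases of every CpG. The shortfalls therefore come from other promoter positions.

You might wonder whether discarding those sites manufactures the lineage difference. To do that, it would have to remove a much larger share of the constrained sequence in hominids than in rodents, enough to turn equal shortfalls into a fourfold gap. The same rule applies to both lineages and their introns, and it removes a major source of mutation-rate bias, so that seems unlikely. However, using the same filter does not make the retained sites a proxy for the excluded ones.

Simply restoring CpGs would not solve this either. Intronic CpGs are mostly methylated and mutate roughly ten times faster than ordinary sites, whereas CpGs in promoter islands are often unmethylated in the germline and mutate much more slowly. That alone could produce a large shortfall without selection. The error need not cancel between lineages, because island structure differs and rapidly mutating CpGs approach saturation much more in mouse–rat alignments.

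You have no figure to report for constraint on methylation sites from this analysis. You can report a 15 percentage point greater shortfall in rodents, 20% versus 5%, at non-CpG-prone sites in the 2 kb upstream, with a bootstrap interval on the difference. To answer your original question, analyse ancestral CpGs identified with outgroups, compare them with putatively neutral CpGs matched for germline methylation and local composition, and use a context-dependent substitution model that allows for multiple hits.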